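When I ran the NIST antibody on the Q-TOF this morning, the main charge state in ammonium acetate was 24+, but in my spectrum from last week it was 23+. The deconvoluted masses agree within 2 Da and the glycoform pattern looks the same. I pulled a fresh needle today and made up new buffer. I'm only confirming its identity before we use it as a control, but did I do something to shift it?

Nothing is wrong. A shift of one charge state is normal between needles, because tip size, position and spray voltage all affect charging, and small differences in fresh buffer can contribute. If 23+ and 24+ were already similar in height, it takes very little to swap them.

Masses agreeing within 2 Da at about 148 kDa, with the same glycoform pattern, confirm the identity, so go ahead and use it as your control. Unfolding would show up as a much broader envelope or a second one at considerably higher charge.

For future comparisons, note the buffer concentration and spray voltage, and judge by deconvoluted mass and glycoform ratios.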